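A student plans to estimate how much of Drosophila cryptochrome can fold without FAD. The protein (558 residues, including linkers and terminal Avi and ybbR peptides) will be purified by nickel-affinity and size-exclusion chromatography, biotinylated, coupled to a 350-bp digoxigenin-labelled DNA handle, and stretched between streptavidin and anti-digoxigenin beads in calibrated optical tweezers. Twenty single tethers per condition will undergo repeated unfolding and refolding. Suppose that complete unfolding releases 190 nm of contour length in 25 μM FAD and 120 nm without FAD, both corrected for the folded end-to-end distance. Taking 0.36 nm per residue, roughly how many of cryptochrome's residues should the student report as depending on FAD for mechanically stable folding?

I'll start by converting the lengths. With FAD, 190 nm divided by 0.36 nm gives about 528 residues, and without it, 120 nm gives about 333. The folded end-to-end distances are already accounted for, and the DNA handle contributes no unfolding length. The FAD value leaves about 30 of the 558 residues unaccounted for, which seems reasonable for flexible tags and linkers.

Could FAD carried through purification spoil the cofactor-free condition? Cryptochrome can retain its flavin through both columns, so a first pull might involve the bound protein. But complete unfolding destroys the pocket, and the released molecule diffuses into buffer where rebinding is negligible. To distort the estimate, FAD would have to persist through many cycles, and I would then expect releases near 190 nm. Using the refolded cycles deals with this.

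I also wonder whether the missing 70 nm could be structure that forms without FAD but is too weak to give a detectable transition, or too slow to form between pulls. Weak structure wouldn't change the answer, because the claim concerns mechanically stable folding. Slow folding would matter if longer pauses restored the full length, but nothing given suggests that, and stating the refolding time defines the claim adequately. A length error of a few nanometres would shift the count by only about ten residues.

So I would take the difference between the conditions, 70 nm divided by 0.36 nm, and report that roughly 195 residues, about 35% of the construct, depend on FAD for mechanically stable folding under these conditions. Roughly 330 residues form stable structure without it.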